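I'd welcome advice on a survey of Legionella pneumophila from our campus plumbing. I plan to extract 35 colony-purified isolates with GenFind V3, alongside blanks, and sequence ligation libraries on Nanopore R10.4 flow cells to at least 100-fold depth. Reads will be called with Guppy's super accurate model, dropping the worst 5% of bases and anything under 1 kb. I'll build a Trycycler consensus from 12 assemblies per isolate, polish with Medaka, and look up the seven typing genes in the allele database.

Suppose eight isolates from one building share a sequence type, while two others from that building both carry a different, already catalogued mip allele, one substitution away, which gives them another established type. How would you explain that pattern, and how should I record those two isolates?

If those two assignments turned out to be wrong despite clean blanks and good depth, the likeliest culprit would be a systematic basecalling error. Random errors largely vanish at 100-fold coverage, but errors at methylated motifs can recur across reads. All twelve assemblies and Medaka draw on the same underlying reads, so their agreement would not expose this.

Consider what that error would have to do here, though. Good R10.4 assemblies typically retain roughly a few to a few tens of errors across a 3.4 Mb genome, often homopolymer indels. That implies a chance of roughly one in a few hundred or less of any error in the approximately 400-base mip segment. It would then have to be one of the few substitutions, among about 1,200 possible, that produce a catalogued allele, and also complete an established profile. A troublesome motif could explain recurrence in two isolates, but it should also affect the other eight unless their methylation differed or the call was marginal. An artefact would much more often give you a novel allele or an indel.

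Mixed cultures or barcode leakage are also poor explanations. Your isolates are colony-purified, and stray reads would have to rival the genuine ones to change the consensus, whereas leakage is usually a very small fraction.

The likeliest explanation is that the building harbours two real, closely related types that are single-locus variants of each other. Record the two isolates under the established sequence type their profile specifies, noting that they share six alleles with the other eight and differ by one substitution in mip. You do not need short-read confirmation to make that assignment. The difference could reflect mutation, recombination or separate introductions, and since both types are already known, you should not assume it arose in your plumbing. Comparing the whole genomes you already have will help show how closely the two groups are related.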